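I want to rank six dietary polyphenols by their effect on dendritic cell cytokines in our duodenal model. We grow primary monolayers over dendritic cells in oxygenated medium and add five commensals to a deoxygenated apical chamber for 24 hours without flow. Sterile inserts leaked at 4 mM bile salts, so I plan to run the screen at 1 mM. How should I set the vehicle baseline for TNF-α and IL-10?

Settle the bile dose first, or your baseline may reflect bacterial overgrowth. Under apical hypoxia, bile and commensals can each destroy a monolayer that survives both together, so sterile leakage does not disqualify 4 mM.

With dendritic cells present, test 0, 1, 2, 4 and 8 mM (4:1 bile salt to phosphatidylcholine), with and without bacteria. Take the dose nearest 4 mM whose inoculated wells match sterile, bile-free hypoxic wells in viability, permeability and, as closely as possible, cytokines. Add vehicle to that condition for your baseline. Evidence for this protection is narrow, so check each donor.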